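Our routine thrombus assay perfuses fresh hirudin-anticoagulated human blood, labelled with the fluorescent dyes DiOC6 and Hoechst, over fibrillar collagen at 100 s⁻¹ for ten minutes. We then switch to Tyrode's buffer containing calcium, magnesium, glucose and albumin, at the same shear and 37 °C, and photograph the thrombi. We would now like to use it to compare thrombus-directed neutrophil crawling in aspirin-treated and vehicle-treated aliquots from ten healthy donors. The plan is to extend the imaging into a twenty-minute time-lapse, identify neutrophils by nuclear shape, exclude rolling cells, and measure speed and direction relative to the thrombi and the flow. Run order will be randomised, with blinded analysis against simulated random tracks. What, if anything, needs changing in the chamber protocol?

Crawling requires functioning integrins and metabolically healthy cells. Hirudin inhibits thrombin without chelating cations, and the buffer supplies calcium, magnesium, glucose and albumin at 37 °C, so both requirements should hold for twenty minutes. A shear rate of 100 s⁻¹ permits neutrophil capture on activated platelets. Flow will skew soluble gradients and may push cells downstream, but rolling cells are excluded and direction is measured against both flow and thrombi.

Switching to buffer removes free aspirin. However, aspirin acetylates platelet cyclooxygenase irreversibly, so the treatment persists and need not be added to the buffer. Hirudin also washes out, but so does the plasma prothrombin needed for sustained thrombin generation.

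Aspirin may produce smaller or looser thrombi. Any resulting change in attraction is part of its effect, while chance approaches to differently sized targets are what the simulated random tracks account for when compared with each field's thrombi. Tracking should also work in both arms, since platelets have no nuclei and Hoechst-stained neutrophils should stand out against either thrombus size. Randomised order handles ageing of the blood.

All of this shows that the cells could move and be followed, but directed movement also requires a cue that lasts through the recording. In flowing blood, fresh platelets keep joining each thrombus and releasing their contents. The switch ends that supply while flow continues to clear soluble material, so the film would begin just as the signal might be fading.

Whether the deposited platelets suffice cannot be calculated from these conditions. It has been observed experimentally that washout tends to slow healthy neutrophils and remove their upstream preference, even with calcium and magnesium present. The evidence is thin, and loss of an attractant is only the likely explanation. Still, undirected cells in both arms would make aspirin look inert.

The buffer switch should therefore be dropped. Grow thrombi for ten minutes, then record for twenty with the same labelled blood flowing at 100 s⁻¹, loading enough for thirty minutes plus dead volume. The dyes already allow imaging without a wash. Because the thrombi will keep growing, outline them at successive times. Confirm in the first vehicle runs that neutrophils crawl preferentially upstream and stay closer to thrombi than the simulated tracks do.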